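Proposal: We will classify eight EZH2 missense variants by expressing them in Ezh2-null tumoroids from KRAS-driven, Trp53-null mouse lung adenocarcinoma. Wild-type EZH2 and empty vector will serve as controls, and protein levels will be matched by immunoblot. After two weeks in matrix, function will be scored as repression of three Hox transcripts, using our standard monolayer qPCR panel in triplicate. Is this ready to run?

Review: The readout has been moved from one growth format to another, and a rescue assay needs its reporter genes to be on in the null cells. That can't be taken for granted. A gene freed by loss of a repressor in one setting may stay shut in the next, probably because enough repressive marking persists there.

Your Hox panel falls into this category. In this model, deletion raises Hox expression in monolayers, but leaves it off in tumoroids and tumors. Empty vector and wild-type rescue would both read at background, and any ranking of variants would be a ranking of noise.

Please revise the panel first. The genes that respond to Ezh2 loss vary with the culture system: null tumoroids hold on to H3K27me3 at Hox promoters, while Foxp2 and other genes that lose it go up. Pilot Foxp2 and a few such candidates in tumoroids, checking that each is clearly expressed with empty vector. Add a catalytically inactive EZH2 control. Score the eight variants only on transcripts that wild-type EZH2 represses and the inactive enzyme does not.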